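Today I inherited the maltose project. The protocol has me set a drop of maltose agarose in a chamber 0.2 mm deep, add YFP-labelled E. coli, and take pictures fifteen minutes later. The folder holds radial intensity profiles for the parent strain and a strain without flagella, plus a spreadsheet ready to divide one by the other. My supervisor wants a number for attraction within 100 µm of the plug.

Before anything else, I must replace the denominator with cells that swim but do not respond. I will run the parent against buffer-only plugs, and a motile tar mutant against maltose.

My reason is that the strain without flagella may be missing from the very region I care about. Loading probably leaves undisturbed, cell-free liquid around the gel. Taking t = w²/(2D), with D near 0.2 µm²/s, even a 30 µm layer would take those cells almost forty minutes to cross. Swimmers need seconds. The spreadsheet could therefore turn mere motility into enormous attraction.

I will image everything at fifteen minutes, put zero at the visible gel edge, and measure background-subtracted intensity in 10 µm bands. After scaling each curve to its far plateau, I will divide the maltose response by each swimming control.

The explanation is unproven and there is no standard width, so I will also load non-swimmers around plain agarose. An immediate gap that swimmers can enter would point to loading, and its half-plateau distance will give me the width.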